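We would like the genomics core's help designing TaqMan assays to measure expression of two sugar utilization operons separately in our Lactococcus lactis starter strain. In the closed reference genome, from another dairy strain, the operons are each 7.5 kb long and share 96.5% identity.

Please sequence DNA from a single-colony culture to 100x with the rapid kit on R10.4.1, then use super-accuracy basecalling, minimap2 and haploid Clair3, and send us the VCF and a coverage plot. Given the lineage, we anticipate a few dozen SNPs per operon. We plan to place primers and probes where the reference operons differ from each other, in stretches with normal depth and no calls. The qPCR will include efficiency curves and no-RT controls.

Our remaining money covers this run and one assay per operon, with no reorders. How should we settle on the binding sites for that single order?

At 96.5% identity, the reference operons differ at about 260 positions, which sounds like plenty to choose from. What I need to know is whether the particular differences we choose survive in your strain. A few dozen scattered SNPs would leave most intact, but similar operons can exchange sequence by gene conversion. Those SNPs could then be clustered at exactly the positions that distinguish the copies.

Would the proposed analysis show that? Reads reaching unique flanking DNA should map correctly, and I would expect Clair3 to find ordinary isolated SNPs. Shorter reads from a converted stretch could map to the other operon, however, leaving mixed evidence that haploid calling may omit. Dense clusters of real differences can also be missed or filtered. Depth can look fairly normal in either case, so a stretch with no calls is not necessarily one that matches the reference. Your selection rule could steer us towards such a stretch.

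More coverage would not help much. At 100x, random error is already small, and extra reads would repeat any systematic mapping or calling mistake. Read length matters more, up to the point where reads span an operon and both flanks. With reasonably intact DNA, the rapid kit should give us a useful number of those. The single colony makes a strain mixture unlikely, so they should resolve into one sequence per copy.

I cannot count on the qPCR controls to rescue a poor choice. An assay that amplifies both operons can have excellent efficiency and a clean no-RT control, and by then the money is spent.

I would keep the run as specified, assemble the reads de novo, and design from your strain's own two polished operon sequences, which needs no further sequencing. We would put several distinguishing bases in each assay, especially at the primers' 3′ ends and under the probe. Before ordering, I would confirm each site on both strands in reads anchored in unique flanking DNA, and search the oligos against the whole assembly, including plasmids, where Lactococcus often carries sugar genes. I am fairly confident that this will give you two specific assays from one order.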